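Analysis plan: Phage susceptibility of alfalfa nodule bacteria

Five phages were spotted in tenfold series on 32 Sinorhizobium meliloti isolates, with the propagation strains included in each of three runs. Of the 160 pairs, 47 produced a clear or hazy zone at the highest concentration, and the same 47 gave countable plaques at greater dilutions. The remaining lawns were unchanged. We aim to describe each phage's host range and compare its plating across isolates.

The usual first choice is to define hosts by plaque formation, and we will adopt it. That rule can miss hosts when a pair produces a zone but no plaques, since a phage may multiply without spreading visibly through agar. Such pairs need their titre change measured in broth before classification. Here every zone, including the hazy ones, was accompanied by plaques on dilution, so no pair requires that step.

We will score the 47 pairs as productive and the other 113 as showing no effect under the conditions tested. For each productive pair, titre will be calculated as plaque count / (volume plated in mL × dilution). Efficiency of plating will be that titre divided by the titre on the propagation strain in the same run. We will summarise log10 efficiencies by their mean and range across runs, assigning no value to pairs without plaques.

Each phage's host range will be reported as the number of isolates with plaques out of 32. The combined range will count each isolate once, and both will be labelled as determined by plaque assay.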